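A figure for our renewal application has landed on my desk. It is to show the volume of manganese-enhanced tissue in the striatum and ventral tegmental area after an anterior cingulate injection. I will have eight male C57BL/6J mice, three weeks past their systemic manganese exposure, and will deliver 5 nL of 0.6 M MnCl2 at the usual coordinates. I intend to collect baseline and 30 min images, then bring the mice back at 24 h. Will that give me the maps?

The one thing that could spoil a next-day map is a target whose signal has come and gone. With cingulate injections, that is a real concern for intensity in the thalamic reticular nucleus and the locus coeruleus, which are bright by 6 h and weaker by 24 h. A figure about those nuclei would need a 6 h session. So would a new site, dose, species or sex, where I couldn't rely on the known timing.

This figure asks for enhanced volume in the striatum and ventral tegmental area, using the very preparation whose timing is known. In both structures, more tissue is enhanced at 24 h than at 6 h. The striatum's direct cortical input is no reason to look sooner, as its enhanced territory keeps expanding over that interval. The later image is the fuller one for my purpose.

I'll register and normalize the scans, apply one enhancement threshold across all animals, and label the maps as volume at 24 h. I'm going ahead with that single delayed session.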